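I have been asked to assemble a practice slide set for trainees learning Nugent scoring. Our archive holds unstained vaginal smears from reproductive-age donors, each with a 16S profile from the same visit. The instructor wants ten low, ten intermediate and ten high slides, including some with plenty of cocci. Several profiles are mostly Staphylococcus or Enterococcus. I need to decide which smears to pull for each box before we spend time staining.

I should pull the Staphylococcus- and Enterococcus-dominated smears as candidates for the low box, because 0–3 is their most common result. The scoring rules would tempt me to use them as intermediates, with four points for missing lactobacilli and none for cocci. That would probably leave my intermediate box short.

A small share of Lactobacillus reads can still mean visible rods, and one to four per field score only 2 if nothing else earns points. Readers may also take other Gram-positive cells for lactobacilli. Neither explanation has been tested, so I will go by how each subtype scores on actual slides.

First I will match our taxon names to the VALENCIA reference, whose fixed centroids will not shift as the archive grows. For each sample p and centroid q, both as proportions, I will compute θ = Σpq / (Σp² + Σq² − Σpq) and assign the highest match, inspecting weak matches and near ties. If I cannot get the centroids, the dominant taxon will serve provisionally.

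Within IV-C, I will keep five labels: C0 for mixed communities with some Prevotella, C1 for Streptococcus, C2 for Enterococcus, C3 for Bifidobacterium and C4 for Staphylococcus. The group as a whole scores too variably to fill any one box. C2 and C4 join the Lactobacillus-dominated candidates, while profiles rich in Gardnerella or BVAB1 supply the high candidates. Recorded pH can only support a choice, since more than half of C2 and C4 samples can be expected to exceed 4.5.

An experienced reader will then score the slides blind, after we confirm that intermediate means 4–6 here rather than 4–7. I will tabulate scores by subtype, counting donors as well as slides, and have surprises reread with rods and cocci recorded separately. This matters because the expectation rests on rare subtypes in nonpregnant US women, and some slides will score higher.

The answer key should explain that a low score proves neither Lactobacillus dominance nor health.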